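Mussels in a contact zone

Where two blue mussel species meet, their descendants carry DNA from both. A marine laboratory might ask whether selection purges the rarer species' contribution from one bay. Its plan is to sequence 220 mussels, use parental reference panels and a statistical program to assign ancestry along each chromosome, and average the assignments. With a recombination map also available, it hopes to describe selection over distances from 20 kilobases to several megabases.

Widespread selection against introduced DNA leaves more of it where recombination is high. Yet an inferred ancestry map also reflects the program that drew it. For Neanderthal DNA in Europeans, different programs agree well above several megabases but weakly at tens to hundreds of kilobases, and some give negative correlations with recombination at the finest scales. If mussel maps behave similarly, one program's quirks could be reported as selection. The human boundary cannot be assumed for mussels, so measure it.

1. Run two different programs on the same animals. This matters most. From each, compute ancestry frequency using both mean posterior probabilities and calls above a probability threshold. Agreement between those versions alone is insufficient.
2. Interpolate all maps and recombination onto evenly spaced positions. Consider capping extreme recombination rates.
3. Decompose each chromosome with the maximal overlap Haar wavelet transform, which measures differences between neighboring stretches at doubling lengths.
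4. Scale by scale, correlate the resulting coefficients between ancestry maps, and between each map and recombination. Weight chromosomes by length, and estimate uncertainty by omitting one at a time.

Proceed where the programs agree and the recombination result persists across maps. If only some scales qualify, first try limiting the conclusions to those.

A student might ask, "If I keep only those scales, am I safe? And what if it doesn't work?"

It is a reasonable precaution without a guarantee, because two programs can make the same mistake. To look for that, simulate hybrid genomes without selection on the mussel recombination map, and run both programs on them. Always do this before interpreting a negative fine-scale correlation. If the calls show it and the true ancestry does not, the programs are biased, and your negative value should not be read as selection. If none appears, selection remains possible. If no scale qualifies, report the disagreement and make no claim about selection from these maps.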